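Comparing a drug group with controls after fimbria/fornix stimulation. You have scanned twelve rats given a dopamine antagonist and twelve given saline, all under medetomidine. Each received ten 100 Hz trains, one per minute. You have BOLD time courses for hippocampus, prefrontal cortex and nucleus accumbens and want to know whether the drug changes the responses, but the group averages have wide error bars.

Likely cause: You are averaging two response states. In about half of rats, the first hippocampal response far outlasts the stimulus, probably reflecting afterdischarges. Their late hippocampal responses are also larger, so discarding train one or correcting baselines will not help.

Remedy: Sort sessions before averaging. Normalize each hippocampal trace to its initial baseline, without filtering out slow changes. With treatment hidden, measure how long the first response takes to recover and cut between the two clusters. Give every region that session's label, brief or prolonged.

Calculate each response as 100 × (signal / baseline − 1), using the preceding 12 seconds, and average trains five to ten per rat. Compare drug with saline within states by fitting amplitude ~ treatment × state. If only the prolonged class is large enough, restrict your conclusions to it. Also report state counts and the all-animal comparison, because a drug that alters afterdischarge probability can bias the split analysis.

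Check: Splitting should shrink the spread after train one. The marker is indirect and rests on small groups, so confirm it electrically where possible. If all traces recover alike, leave them together.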